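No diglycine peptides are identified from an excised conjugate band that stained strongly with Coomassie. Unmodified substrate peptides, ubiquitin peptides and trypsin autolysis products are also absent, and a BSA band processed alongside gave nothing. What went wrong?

A step shared by both samples failed, so this says nothing yet about your conjugate. My first suspect is that peptides never reached the detector, through a cleanup or LC-MS fault, because active trypsin normally gives autolysis peaks even from blank gel.

The quickest test is to inject 50 to 100 fmol of a ready-made BSA digest. If that fails, look at the instrument or search. If it works, put the same standard through your cleanup, and if it survives, suspect digestion or extraction.

1. The injection or acquisition failed. Look for a flat chromatogram, unstable spray, abnormal pressure or missing MS/MS scans, and ask whether other samples ran well that day. Check for air or too little liquid in the vials, then reinject once the standard works.

2. The peptides were lost during extraction or cleanup. They pass straight through C18 if it is unconditioned or the sample still contains extraction solvent. Extract with 50% acetonitrile and 5% formic acid, pool with the digest supernatant, dry, and redissolve in 0.1% TFA before loading onto wetted, equilibrated C18. Keep the flow-through.

3. The trypsin was omitted or inactive, which would also explain the missing autolysis products. Use a fresh vial at about 12 ng/µL in 50 mM ammonium bicarbonate. Rehydrate destained, dehydrated pieces in it on ice, then digest overnight at 37 °C. Check that the pH is near 8, since leftover acid blocks digestion.

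4. The search failed. This moves to first place if the raw files contain plenty of multiply charged ions with good fragment spectra. Check the file conversion, database, enzyme and mass tolerances, with diglycine (+114.043 Da) as a variable modification.

Keep the original gel pieces, because undigested protein will still be inside and can be digested again. Get a BSA band working from start to finish before committing more conjugate, and alkylate with chloroacetamide, since iodoacetamide can produce an adduct that mimics diglycine.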